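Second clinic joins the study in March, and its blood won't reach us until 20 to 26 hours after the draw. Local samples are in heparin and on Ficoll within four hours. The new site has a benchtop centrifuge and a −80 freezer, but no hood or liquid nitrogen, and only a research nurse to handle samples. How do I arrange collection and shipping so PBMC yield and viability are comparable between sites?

I'd ship heparinized whole blood overnight at room temperature and hold your local study samples for the same 20 to 26 hours. Day-old blood usually gives good viability, but recovery and T cell responses can fall as activated granulocytes contaminate the interface, so matching the delay is the surest route to comparability.

1. Supply identical sodium heparin tubes to both sites. The nurse only needs to fill them, invert eight to ten times and record the time. Ask for about a third more blood if consent allows.

2. Use a validated 15 to 25 °C shipper with phase-change packs, a temperature logger and compliant triple packaging. Chilling is the main risk in March. Book draws Monday to Thursday, avoiding days before holidays.

3. Process both sites identically. Dilute 1:1 in PBS, spin over Ficoll at 400 g for 30 minutes at room temperature with the brake off, and freeze in 10% DMSO at 1 °C per minute before transfer to nitrogen.

4. Before March, split blood from five or six volunteers between four-hour processing, an overnight hold and a real courier trip. Compare yield per mL, granulocyte content, post-thaw recovery and your main assay. Aim for viability above 90% fresh and 80% thawed.

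If you've already banked many four-hour samples, or the delay weakens your readout, use sodium heparin CPT tubes at the new clinic. The nurse spins them within two hours at 1,500 to 1,800 g for 15 to 20 minutes, inverts them and ships them unopened. The gel separates PBMCs from most granulocytes without a hood. Check that the centrifuge has a swing-out rotor that clears these long tubes, and include them in the pilot to decide whether your site should switch too.

Keep their −80 for plasma or serum. If shipped preparations remain granulocyte-heavy, add CD15 or CD66b depletion for both sites, and count by flow, since granulocytes inflate apparent PBMC yield.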